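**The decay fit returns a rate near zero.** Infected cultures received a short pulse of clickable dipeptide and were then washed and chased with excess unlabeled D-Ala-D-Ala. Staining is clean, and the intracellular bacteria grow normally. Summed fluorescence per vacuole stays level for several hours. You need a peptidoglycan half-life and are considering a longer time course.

**Likely cause.** The wall may be stable, or retained probe may be replacing label as fast as it leaves. Unlabeled dipeptide does not reliably prevent this, and a longer chase still measures only net retention.

**Remedy.** Repeat with a fast, reversible inhibitor that you have shown to prevent labeling when given with the probe. MP265 at 125 µM suits *Chlamydia*, but other species may need another blocker. Neither β-lactams nor D-cycloserine will stop incorporation. Run vehicle and competitor wells alongside, fixing at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Fit background-subtracted totals under inhibition to L(t) = A·exp(−kt) + C, and calculate the half-life as ln(2)/k.

**Confirmation.** Release spare wells into probe-free medium after one hour, and fix them 30 and 60 minutes later. Signal that comes back demonstrates a remaining supply. Check viability, counterstain for bacterial loss, and try a second inhibitor.

**Interpretation.** The fitted rate applies during synthesis arrest. If blocked and ordinary chases agree, your original protocol is adequate.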